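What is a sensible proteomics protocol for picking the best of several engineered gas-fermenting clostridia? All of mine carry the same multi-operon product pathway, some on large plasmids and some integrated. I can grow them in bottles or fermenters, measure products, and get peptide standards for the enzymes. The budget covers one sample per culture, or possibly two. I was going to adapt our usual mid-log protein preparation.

The most useful change is to move your harvest to early stationary phase. Mid-log samples are reproducible, but strains with similar enzyme levels during growth can end up far apart. Plasmid expression can drop even with selection, so an early sample may favor a poor producer.

1. Follow optical density, pH and products in a pilot of every strain. Use the vessel you will sample from, since bottles and fermenters plateau at different densities.
2. Schedule the main harvest for when each strain reaches its own plateau, before density falls. Keep gas available throughout. If you can stretch to two samples, add one in early exponential growth.
3. Give the strains the same pH regime and, where resistance permits, the same antibiotic exposure. Either can distort the comparison.
4. Take 15–50 mL from each of three cultures, using more when they are thin. Chill, centrifuge at 4,000 × g for 10 minutes at 4 °C, and freeze the pellets at −80 °C. Save the supernatants for product analysis.
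5. Use your standards to express each enzyme as nanograms per microgram of soluble protein. Add these up for each operon as well as the whole pathway, because a healthy total can conceal one weak operon. Include a native carbon-fixation enzyme as a benchmark, remembering that it may change too.
6. With two samples, calculate retention = late abundance ÷ early abundance. Values clearly below one mean expression is fading. A late sample alone cannot tell you whether a low level was ever higher.
7. Compare the ranking with final titers, which win any disagreement. Check low expressers for plasmid loss or deletions. If you later integrate a pathway for production, compare again afterward.

The evidence behind this timing is slim and correlative, and the cause of the decline is unknown. Applying it to two plasmid strains in bottles is an extrapolation, which the second sample would help you check. Exponential sampling still suits initial promoter strength or products made only during growth.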